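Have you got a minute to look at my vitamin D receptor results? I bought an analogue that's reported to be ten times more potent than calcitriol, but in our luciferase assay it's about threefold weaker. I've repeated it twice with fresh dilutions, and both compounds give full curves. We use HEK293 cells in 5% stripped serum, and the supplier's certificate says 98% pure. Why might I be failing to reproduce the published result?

My first suspicion is that the published tenfold advantage depends on the assay, and your result may well be right for your conditions. Check what the original paper measured and when, since potency in differentiation, growth inhibition or receptor binding often doesn't carry over to a HEK293 reporter.

Serum is the easiest difference to test. Charcoal stripping leaves vitamin D binding protein behind, and this binds calcitriol much more tightly than it does many analogues. Such an analogue can look far more potent in high serum, then lose that advantage in lower serum. Going from 10% to 5% is unlikely to explain your whole thirtyfold discrepancy, though. Cells and timing may matter more, because some analogues win by resisting breakdown by CYP24A1, which shows best over several days in cells that strongly induce it. If yours simply acts more slowly, it could also keep gaining apparent potency after calcitriol has settled, which full curves at one time won't reveal. The response element and available coactivators can also change the ranking.

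The other real possibility is the stock, which fresh dilutions won't test. The certificate says nothing about your solution's concentration or condition, and these compounds are sensitive to light, air and heat. Check both stocks by UV in ethanol. Calcitriol peaks near 265 nm with an extinction coefficient of about 18,000 to 19,000, so 20 micromolar should read about 0.37 in a 1 cm cuvette. Use the analogue's own coefficient if its chromophore differs, and confirm that you bought the same stereoisomer as the paper used.

If the concentrations are right, run full curves of both compounds side by side in 0.5%, 5% and 10% stripped serum, at an early and a late time, covering yours and the published one. Dilute in ethanol in amber glass, keeping final ethanol at 0.1%. If the ratio reproducibly changes with time, report each value with its time. Compare absolute EC50 values with the published ones too. At matched times, unusually potent calcitriol points towards serum or metabolism, while matching calcitriol and a weak analogue makes the material more suspect.

If the ratio won't move, get LC-MS or a second lot, then try the authors' cells and endpoint. With verified material, I'd report threefold weaker under your stated conditions.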